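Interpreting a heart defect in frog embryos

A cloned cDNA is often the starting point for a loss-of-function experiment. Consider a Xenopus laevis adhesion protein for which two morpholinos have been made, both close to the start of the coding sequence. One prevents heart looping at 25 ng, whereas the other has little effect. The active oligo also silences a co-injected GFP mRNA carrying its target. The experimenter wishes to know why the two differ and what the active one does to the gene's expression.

The reporter has no introns, so it leaves open the possibility that the active oligo obstructs splicing. Begin by locating both targets in genomic sequence.

A site that is continuous in cDNA may be divided by an intron. Do not dismiss the halves as too short, since a run of approximately 12 bases can suffice to prevent that intron's removal. The evidence is narrow, and each case needs testing. A site enclosed by an internal exon can instead provoke skipping, whether or not it contains the start codon.

Amplify across the site by RT-PCR from embryos given 25 ng, priming in the exons on either side and also within any long intron. A normal product of 250 bases becomes 650 if a 400-base intron remains, or 160 if a 90-base exon is lost. Use DNase, reactions lacking reverse transcriptase and control-injected siblings to discount DNA and ordinary precursor RNA, then sequence the bands.

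Quantify the normal product relative to a reference transcript, as aberrant RNA may be degraded. Before assigning the heart defect to this gene, inspect paralogue splicing and reproduce it with an effective, non-overlapping oligo.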